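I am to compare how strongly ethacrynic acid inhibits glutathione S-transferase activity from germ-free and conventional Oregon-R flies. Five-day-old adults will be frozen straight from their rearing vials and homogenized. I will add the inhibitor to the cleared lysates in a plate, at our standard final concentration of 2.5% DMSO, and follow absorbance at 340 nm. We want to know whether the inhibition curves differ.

Seeing germ-free Oregon-R flies and 2.5% DMSO in one protocol makes me pause. When young adults drink that concentration in sucrose solution, germ-free flies suffer significant mortality and conventional flies don't. In a feeding experiment I would plan on 0.25% and check survival in each group beforehand.

Here, though, the flies are frozen before any solvent appears. DMSO meets only lysate, so no living animal is exposed and there are no solvent deaths to confuse with an inhibitor effect. That holds whatever makes germ-free flies sensitive. A survival pilot would tell me nothing about these wells.

The ordinary enzyme controls will do the job. I'll match protein concentrations, hold DMSO constant across the dilution series, and include blanks without lysate. Each lysate gets its usual vehicle wells, which account for any direct effect of the solvent on activity. I'll express initial rates as a fraction of that vehicle rate and fit curves from independent preparations. The assay goes ahead at 2.5% DMSO.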